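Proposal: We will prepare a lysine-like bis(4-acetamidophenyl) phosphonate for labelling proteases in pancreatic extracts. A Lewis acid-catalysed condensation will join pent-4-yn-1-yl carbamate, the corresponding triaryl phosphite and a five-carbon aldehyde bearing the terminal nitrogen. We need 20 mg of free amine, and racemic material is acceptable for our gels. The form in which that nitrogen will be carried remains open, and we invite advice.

Review: Most readers would query the lack of stereocontrol, but your gels accept a racemate. The harder matter is keeping two mutually reactive ends of one chain apart while a catalyst is present. A blocking group that the catalyst can loosen may offer little security, even in duplicate.

Here the ends are nitrogen and aldehyde. The mono-Boc compound cyclises, which makes a second Boc tempting, yet that version condenses in 5% or less, possibly because the Lewis acid takes one off again. You would lose nearly all your aldehyde. Phthalimide is a poor refuge, since hydrazine can cleave the phosphonate esters.

Please specify 5-azidopentanal, made by Dess-Martin oxidation of the azido alcohol after all inorganic azide has been washed out. Require small batches, a shield and no distillation. The azide route gives about 60–70% in the condensation, even with an alkynyl carbamate, though examples are few. For your acetamidophenyl phosphite, use boron trifluoride etherate in acetonitrile, rather than the copper triflate conditions used for triphenyl phosphite. Finish with polymer-supported triphenylphosphine in THF, with water, for about 72 hours at room temperature.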